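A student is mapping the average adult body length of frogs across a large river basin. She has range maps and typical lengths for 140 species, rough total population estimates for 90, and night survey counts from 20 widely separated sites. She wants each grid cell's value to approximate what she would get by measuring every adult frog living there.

Question 1. What should she calculate first?

She should sum log length over all species in each cell and divide by their number.

Question 2. Why not weight by population divided by range area?

That ratio can make locally rare frogs dominate, adding substantial error. Ignoring abundance adds little bias unless local numbers covary with length.

Question 3. What would justify changing her weights?

The alternative must better predict count-weighted means at her survey sites, judged by R² and slope on identical species. She should check, since the evidence comes from birds.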